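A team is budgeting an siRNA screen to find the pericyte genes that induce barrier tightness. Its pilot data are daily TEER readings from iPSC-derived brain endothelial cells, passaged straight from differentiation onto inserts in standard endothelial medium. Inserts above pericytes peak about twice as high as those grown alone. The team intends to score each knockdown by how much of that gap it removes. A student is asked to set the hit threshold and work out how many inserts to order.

A threshold taken straight from this pilot could select genes that help cells recover from replating and mislabel them as barrier inducers.

**1. Why might the gap be the wrong basis for the screen?**

The endothelial cells received no ROCK inhibitor at seeding. Even in cells that were never thawed, that omission can cut monoculture TEER roughly in half, and pericytes can return it to normal. Nearly the whole gap could therefore reflect a weakened baseline. Ordering more inserts would only measure it more precisely.

**2. What must be done before placing the order?**

Repeat the pilot with a protected baseline. Pool cells after 15–20 minutes in Accutase, then seed collagen IV/fibronectin-coated inserts, **half with 10 µM Y-27632** and half without. At the 24-hour mark, give both chambers inhibitor-free endothelial medium. Next, move half of each set over pericytes on the well floor, allowing one pericyte to five endothelial cells. Stay in endothelial medium, and keep pericytes off the seeding surface.

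Collect seven daily readings, using two inserts per condition in each of at least three differentiations. Convert them with TEER = (resistance − blank) × area. Record absolute peaks and normalize the curves to the matching treated monoculture peak.

**3. How does the outcome set the threshold and the budget?**

Define the usable window as treated coculture peak minus treated monoculture peak. If it is reproducibly positive over a high, stable baseline, set the threshold as a fraction of that window. Base replication on that smallest difference of interest and the variation between differentiations.

If the window is near zero and pericytes simply bring untreated cells up to the treated baseline, postpone the induction screen. The team could instead study rescue, omitting the inhibitor on purpose and including pericyte-conditioned endothelial medium. Rescue has been documented in little beyond one donor background, and small true gains are possible, so the team's own repeat should decide.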